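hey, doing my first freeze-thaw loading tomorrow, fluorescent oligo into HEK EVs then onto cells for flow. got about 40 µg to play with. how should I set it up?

I'd use one loading condition, skip the cleanup and control for the free oligo. With this little material, one ultracentrifugation can lose nearly all your signal, probably because the EVs don't pellet well. Assuming that's 40 µg of EV protein, here's a reasonable starting point:

1. Have cells about 70% confluent at dosing. For tomorrow, that means seeding today, roughly 50,000 per well in a 48-well plate.

2. Mix 15 µg EVs with 1 nmol oligo in 20 µL total (50 µM), using Opti-MEM or serum-free DMEM. Make an identical tube that won't be frozen, plus an oligo-only tube with no EVs. Keep the last 10 µg for an EV-only control and backup. Use low-bind tubes and protect them from light.

3. Incubate for 30 minutes at room temperature. Give the loading and oligo-only tubes three cycles of freezing in liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C and shaking at 700 rpm for 10 minutes. Extra cycles tend to add aggregation. Keep the unfrozen mix on ice.

4. Add each whole mixture to one well, in a final 250 µL of medium with EV-depleted serum. EV mixes and oligo alone then all give 4 µM oligo. Include untreated, EV-only and lipofected oligo wells, then incubate for about 4 hours.

5. Wash twice, trypsinise, add a viability dye in a separate channel, and compare medians and percent positive from 10,000 live singlets.

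You want the frozen mix to beat both the oligo-only sample and the unfrozen mix. Flow counts surface-bound signal too, so add a 4 °C well if you want to estimate binding. Loading is often modest, so if the shift is weak, try up to 50 µg EVs per well next, then a longer incubation.

If free oligo enters your cells readily or you need the loaded dose, scale up and clean up on size exclusion columns or prerinsed 100 kDa filters (three or four PBS washes, though some EVs stick). Check EV recovery, and confirm on a plate reader that identically processed oligo alone is near blank.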